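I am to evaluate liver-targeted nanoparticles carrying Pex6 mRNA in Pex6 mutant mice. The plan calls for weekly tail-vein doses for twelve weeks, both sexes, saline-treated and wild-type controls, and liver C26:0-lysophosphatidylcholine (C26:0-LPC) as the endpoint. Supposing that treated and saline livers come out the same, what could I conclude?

I would be letting one scarce molecule speak for a whole pathway. Its level depends on everything that makes, delivers and removes it, so restoring one disposal route needn't shift it. Here the restored route is peroxisomal oxidation, but LPC also depends on phospholipid remodeling, clearance and possibly supply from untreated tissues. I might write off particles that work.

After liver editing in Pex1 mice, C26:0-LPC can stay high for months in the liver itself, although total C26:0 and histology recover. Nobody knows why. With another gene and delivery method, I can only suspect the same, but a flat result alone would be inconclusive.

So I'll divide each liver, keeping portions for total fatty acids, C27 bile acid intermediates, PEX6 protein, the peroxisomal membrane protein ABCD3 and histology. If those also stay abnormal, I'll suspect inadequate correction. If they recover, I'll report liver rescue with persistent C26:0-LPC.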